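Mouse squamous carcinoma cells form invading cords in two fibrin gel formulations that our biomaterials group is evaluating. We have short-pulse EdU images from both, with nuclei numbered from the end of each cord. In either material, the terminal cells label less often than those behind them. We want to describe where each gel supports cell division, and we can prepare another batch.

Divide the G2 fraction by the S fraction at every rank in each gel. Count EdU-positive cells as S, and cells showing cytoplasmic cyclin B1 but no phospho-histone H3 as G2.

The reason is that phase occupancy roughly equals throughput multiplied by duration. If cells remain in place, the same throughput feeds both phases and cancels, leaving G2/S ≈ G2 duration/S duration. Uniform timing therefore gives a flat ratio, however few terminal cells cycle. If cells replicate behind and advance during G2, the front's numerator grows alone. Division can then peak where EdU is weakest. Two-color FUCCI reports the sum and loses this information.

Travel takes time, which gives a second test. Fix immediately after 15 to 120 minutes of EdU, and expect unlabeled, older G2 cells to be nearest the end.

Mitosis follows the journey, so map division with raw phospho-histone H3 fractions. Evidence for drift is uneven across systems, so confirm each fibrin map with live divisions per cell-hour.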